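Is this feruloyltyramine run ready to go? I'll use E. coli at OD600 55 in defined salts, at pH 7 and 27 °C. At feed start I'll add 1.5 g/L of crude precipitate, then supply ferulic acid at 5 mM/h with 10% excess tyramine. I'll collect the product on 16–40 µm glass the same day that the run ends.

Best answer: Notice that you're introducing lots of particles ahead of a separation that favours large ones. Particles competing for a limited supply of material each grow less, and fine solids choke filters. Your crude precipitate probably acts this way. The mechanism is unproven and the data are sparse, but expect that dose to leave you with a clogged filter.

Delete that addition and you're ready. Switching to pure crystals won't help, as they cause the same trouble. Both reduce supersaturation, yet neither raises the titer or prevents the early fall in respiration. Let dissolved product peak at 1.4–2 mM and come out of solution unaided. Expect CO2 output to halve, roughly, and rebound within five hours, and keep your same-day filtration.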